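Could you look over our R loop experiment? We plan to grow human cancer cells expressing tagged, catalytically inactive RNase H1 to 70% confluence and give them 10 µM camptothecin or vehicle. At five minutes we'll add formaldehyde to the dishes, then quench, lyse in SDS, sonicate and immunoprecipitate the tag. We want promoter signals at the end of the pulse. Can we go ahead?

Whenever detergent comes before measurement, I ask whether it could remove the thing being measured. In Toxoplasma cysts, for example, prolonged detergent exposure during staining strips a protein from the rim, so that it seems to have moved inward.

With camptothecin, the danger is that SDS denatures trapped topoisomerase I and leaves nicks, which probably let hybrids unwind. That hides gains when the assay depends on hybrids surviving extraction from unfixed cells.

Your formaldehyde goes in first, however. It fastens the RNase H1 to the chromatin where it is bound, so the positions of the hybrids are recorded before any detergent arrives. This assay, R-ChIP, is the appropriate one when exact timing matters. Fix at five minutes as planned, and compare treated with vehicle.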